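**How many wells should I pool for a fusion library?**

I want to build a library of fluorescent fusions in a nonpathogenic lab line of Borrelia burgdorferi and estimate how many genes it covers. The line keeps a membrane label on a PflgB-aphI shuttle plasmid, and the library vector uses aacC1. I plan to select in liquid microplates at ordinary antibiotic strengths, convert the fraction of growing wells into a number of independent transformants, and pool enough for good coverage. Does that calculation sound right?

**Best answer**

It works only if untransformed cells cannot grow. Noninfectious B31 with that kanamycin plasmid grows in liquid at the ordinary 40 µg/mL gentamicin. Its minimum inhibitory concentration (MIC) is around 80, about four times that of strains with unrelated markers. You could count wells containing no library plasmid and badly overestimate coverage.

I'd bet on the cassette as the reason. I would switch to blaming a spontaneous change if the strain stayed tolerant after losing the plasmid and fresh cassette-bearing clones were sensitive. You needn't settle that to choose a dose.

1. Before spending any library DNA, test your line, its unmarked ancestor and an aacC1 strain at 10, 20, 40, 80, 160 and 320 µg/mL gentamicin.
2. Combine 100 µL of culture with 100 µL of double-strength drug, in duplicate. A culture of 20,000 cells/mL suits a simple assay, but copy your real selection's density, medium and duration, since that is where the dose has to work.
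3. Keep the plates at 34°C in 5% CO2 for four days or longer. Examine at least five dark-field views per well, and score even one motile cell as growth. Several days afterward, check for a shift from red toward yellow.
4. If 40 stops your line, use it. If it doesn't, begin with at least 80 and never go below your MIC. Doubling the MIC could buy some headroom, and aacC1 lets B31 grow even at 640.
5. Leave kanamycin at 200 µg/mL, and run a no-DNA plate for the entire selection.
6. Should background continue, try moving the library to a streptomycin marker, selected at 100 µg/mL.
7. Check candidates by PCR, including anything already selected at 40.

Calculate coverage and pool wells only once the no-DNA plate stays empty and PCR supports your count.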